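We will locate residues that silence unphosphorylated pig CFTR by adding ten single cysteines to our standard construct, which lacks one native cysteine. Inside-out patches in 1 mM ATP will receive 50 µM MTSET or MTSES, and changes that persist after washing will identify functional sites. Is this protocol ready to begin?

The proposal takes its standard construct to be unresponsive. Established tools can produce the very effect being sought: the fly stock repo-GAL4, meant only to drive transgenes in glia, can itself halt the removal of nerve-muscle junctions, for reasons unknown. A reactive parent here could yield ten false hits.

In human C832A-CFTR, 50 µM MTSES can cause severe, irreversible inhibition, while MTSET can double or triple current before or after PKA, probably through retained cysteines. Persistence after washing therefore doesn't implicate the new site.

Those findings aren't consistent across labs, and the pig channel may differ. Please test both reagents on the parent first, including washout. Omit MTSES if it inhibits strongly, and require each mutant's MTSET response to significantly exceed the parent's.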